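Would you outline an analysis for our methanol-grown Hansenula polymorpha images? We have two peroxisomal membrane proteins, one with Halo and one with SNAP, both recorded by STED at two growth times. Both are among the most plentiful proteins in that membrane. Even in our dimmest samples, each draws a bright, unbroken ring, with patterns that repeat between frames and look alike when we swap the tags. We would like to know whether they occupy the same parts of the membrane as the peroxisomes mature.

Sample both STED channels along the same carefully traced contour and calculate Pearson's r for each peroxisome. Your existing images are suitable for that.

I would advise differently if either protein were scarce and appeared as isolated dots. Incomplete labelling and the few molecules and photons in each STED spot would then make its profile largely random, lowering r and letting abundance changes imitate changes in colocalisation. The remedy in that case is Halo and STED for the membrane marker, with confocal GFP for the scarce partner. Your proteins are plentiful and give continuous, reproducible rings even in the dimmest samples and with either tag. You can keep your strains and the finer resolution.

1. Confirm registration with multicolour beads, and use singly labelled cells to check bleed-through. Small offsets matter at this resolution.
2. Choose peroxisomes with a clearly resolved ring, and trace each one in the same marker channel throughout.
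3. Subtract background, read both intensities at identical positions around the contour, and calculate one coefficient per organelle.
4. Circularly shift one profile through a range of offsets and recalculate r. This gives a chance comparison that preserves each channel's own pattern.
5. Measure mean intensities on exposed membrane and at contacts between peroxisomes, and calculate r for the exposed stretches too. Adjacent membranes that remain unresolved can raise both signals together, and a single coefficient can hide movement between these regions.
6. Keep harvest times consistent across replicate cultures, and compare organelles of similar size where possible. Older methanol cultures tend to have clusters, so geometry changes with age.
7. Plot the distribution of r at each time alongside both intensities and the shifted values.

If a difference between the times persists on exposed membrane in organelles of comparable size, you can read it as a change in co-distribution at STED resolution.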